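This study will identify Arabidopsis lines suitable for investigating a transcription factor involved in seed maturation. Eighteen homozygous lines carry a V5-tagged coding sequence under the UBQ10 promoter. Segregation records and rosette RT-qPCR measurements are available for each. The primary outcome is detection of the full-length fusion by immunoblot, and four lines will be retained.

The primary sample will be developing seeds at the stage of peak native expression, identified from public expression data. Rosettes may give false negatives because a constitutively transcribed regulator can be degraded there while persisting where it normally functions.

Since this pattern is not established for our protein, a pilot will compare seeds and rosette leaves, each with a wild-type counterpart. Transfected protoplasts will serve solely as a detection control. Rosettes will replace seeds only if stable plants give reliable leaf bands.

All eighteen lines will then be scored in one validated tissue at one stage. A positive call requires a band of the predicted size that is absent from wild type. A negative rosette result will never be sufficient for exclusion.

Transcript-positive blanks will be investigated in living leaf protoplasts from the line concerned, exposed to 50 µM MG132 or DMSO alone for zero, two and four hours. Inhibitor-dependent signal will be reported as consistent with proteasomal turnover.

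Retained lines will undergo mutant complementation, because band intensity does not establish that the tagged factor is active.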